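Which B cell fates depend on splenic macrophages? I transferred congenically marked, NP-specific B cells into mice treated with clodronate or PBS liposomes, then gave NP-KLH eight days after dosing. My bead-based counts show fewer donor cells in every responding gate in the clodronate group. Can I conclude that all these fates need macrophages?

Every subset count equals total B cells multiplied by that subset's frequency among them. Clodronate can profoundly shrink the total despite your wait, making every fate look impaired. Report total B cells separately and, if they fell, compare 100 × donor subset events ÷ total B cell events per spleen. An unchanged percentage gives no evidence of a specific macrophage requirement.

Labs report mixed results, so check unimmunized recipients of both treatments. Similar donor frequencies support this normalization, while similar donor counts despite host loss mean you should keep counts.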